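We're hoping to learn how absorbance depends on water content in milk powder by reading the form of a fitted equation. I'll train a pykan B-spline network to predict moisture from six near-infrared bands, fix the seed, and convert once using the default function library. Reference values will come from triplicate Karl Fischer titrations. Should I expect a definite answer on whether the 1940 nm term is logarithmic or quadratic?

Most people would ask about noisy reference values, but triplicate titration deals with that reasonably well.

My concern is that you're interpreting the identity of a winner. An automatic selection always names one, however slim its lead, and where several candidates fit about equally, numerical noise may decide which.

Over a limited absorbance range, a logarithm and a parabola can look much alike. Pykan's conversion can give very different equations from networks whose scores agree to six decimals, probably by amplifying rounding differences. You'll get a definite-looking term, but you could build a physical explanation on something that the next run replaces.

Even with the seed fixed, treat one conversion as a single draw. Run about ten seeds, and repeat at least three about six times, including the worst and the one you'd publish, in both continuing and new processes. Save each equation and check that its network reproduces. Score its fidelity, the R² against that network's validation predictions. Below roughly 0.5, count it as failed, and check accuracy too, since that provisional limit only catches collapses. Then tabulate the 1940 nm term among the faithful equations, within and between seeds, and report its form as unresolved if it changes.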